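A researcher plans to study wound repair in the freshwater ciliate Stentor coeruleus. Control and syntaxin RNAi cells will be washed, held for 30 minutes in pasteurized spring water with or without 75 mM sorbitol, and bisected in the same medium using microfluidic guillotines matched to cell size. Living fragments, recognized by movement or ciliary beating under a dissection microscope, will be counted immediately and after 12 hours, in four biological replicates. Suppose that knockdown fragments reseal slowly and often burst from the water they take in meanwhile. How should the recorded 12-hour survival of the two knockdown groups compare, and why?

Consider what a knockdown cell goes through. In spring water, it is much more concentrated than its surroundings and continually bails out water with its contractile vacuole. Once cut, it has to manage that load with a damaged surface, and slow resealing gives it longer to swell and burst. In 75 mM sorbitol, the outside gains about 75 mOsm, roughly comparable to a freshwater ciliate's internal concentration. The cell may shrink a little during the wait, but it meets the blade with much less inward drive, and cutting in the same medium maintains that protection. Matching the guillotine to cell size keeps the wounds comparable.

Could the cell adapt during those 30 minutes and restore the gradient? It may begin accumulating solutes, but it would have to regain most of the added 75 mOsm to erase the benefit. Partial adjustment is more likely over that interval.

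I also considered whether sorbitol could inflate a movement-based count. For that to happen, dead fragments would have to keep moving at 12 hours, whereas burst Stentor disintegrate. Sorbitol might slow living fragments, but that would lower their count, and accepting ciliary beating as well as swimming limits the error.

Finally, fragments that burst before your first count would drop out of the denominator and flatter the spring water group. Nearly all the excess deaths would have to occur that early to hide the difference. With an immediate count, most leaking fragments should still be beating and will be included before they die.

You should therefore record higher 12-hour survival in the knockdown group with sorbitol, probably closer to the controls, than in the knockdown group without it. Sorbitol reduces water entry and buys time for the slow repair to finish. That is a real survival benefit, although it wouldn't mean that resealing itself had become faster.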